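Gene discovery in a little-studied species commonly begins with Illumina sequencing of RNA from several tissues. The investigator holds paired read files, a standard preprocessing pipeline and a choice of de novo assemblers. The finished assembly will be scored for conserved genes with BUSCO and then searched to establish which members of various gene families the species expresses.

A hurried assembly may suggest that genes are unexpressed when they were sequenced but never reconstructed. The risk is pronounced when lightly trimmed reads enter SOAPdenovo-Trans at k = 25, where BUSCO recovery can be about half that obtained with strict trimming. Trinity and Trans-ABySS, the usual defaults, instead gain slightly from light trimming. The assembler must therefore be selected before the reads are cleaned.

For SOAPdenovo-Trans, correct errors with Rcorrector, then run Trimmomatic with adapter removal, SLIDINGWINDOW:4:15 and MINLEN:30, in that order. Correction alone is insufficient, and discarding close to a quarter of the reads is an acceptable price.

Assemble the surviving reads at k = 21 and with multiple k-mers as well, and compare both with Trinity. Either may reach or exceed its completeness, although multiple k-mers can compromise contiguity and accuracy.

The Q15 threshold has not been shown to be optimal. Verify the choice by assembling the same libraries after light and strict trimming and comparing BUSCO recovery, complete open reading frames and reads mapped back. Expression counting remains better served by light trimming.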